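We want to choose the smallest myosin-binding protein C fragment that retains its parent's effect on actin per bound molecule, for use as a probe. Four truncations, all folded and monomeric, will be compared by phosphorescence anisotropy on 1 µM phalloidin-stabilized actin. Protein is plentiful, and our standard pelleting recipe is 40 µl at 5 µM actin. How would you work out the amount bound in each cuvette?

Misfolding is what most people fear with truncations, but yours are folded and monomeric. I would look instead at the gap between the concentration at which binding is easy to measure and the one at which you need to know it. Kd and Bmax from a pelleting assay are descriptions of that assay, and may not hold across such a gap.

In this protein family, a fragment can reach only about half the occupancy predicted for fivefold lower actin, while a longer relative stays on its curve. The evidence is too slight to say which constructs will do so, and the mechanism is unknown. An affected truncation would look half as potent per molecule as it is, and you might discard your best probe.

Measure binding for all four, and for the parent, under the anisotropy conditions. Enlarge your recipe to 200 µl at 1 µM actin, which keeps the amount of actin per tube unchanged, and match the label, phalloidin, buffer and temperature. Span the entire titration. Neither a successful check on the parent nor a depletion correction excuses any construct from this, although your fits should still include depletion. Then rank the fragments by restriction against measured molecules per protomer.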